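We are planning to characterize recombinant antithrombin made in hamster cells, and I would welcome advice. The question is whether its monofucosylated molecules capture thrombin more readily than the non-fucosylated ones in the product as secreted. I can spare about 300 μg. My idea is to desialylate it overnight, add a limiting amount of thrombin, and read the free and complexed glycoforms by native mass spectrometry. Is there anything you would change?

Desialylating everything is the usual way to get readable spectra, but it can remove the difference you are seeking. In human M1V alpha-1-antitrypsin, the monofucosylated form gives relatively more elastase complex, and neuraminidase abolishes this without removing fucose. The loss is established only for that pair, so treat it as something to check in antithrombin.

Prepare three aliquots. Leave one untreated. Digest another overnight at 37°C in 100 mM sodium citrate, pH 5.5, with 1 unit of neuraminidase per 50 μg. Incubate the third identically without enzyme. Exchange all three into 200 mM ammonium acetate and add the same substoichiometric thrombin dose.

Pair peaks differing only by one fucose (146 Da), and calculate F = (complex/free intensity with fucose) ÷ (complex/free intensity without). Repeat independently to estimate scatter.

A shift in the enzyme-free aliquot means the incubation contributes, so try gentler conditions. If all three agree, with scatter smaller than any effect that matters to you, use digested material for this glycoform pair with thrombin. Otherwise, characterize your product from untreated protein.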